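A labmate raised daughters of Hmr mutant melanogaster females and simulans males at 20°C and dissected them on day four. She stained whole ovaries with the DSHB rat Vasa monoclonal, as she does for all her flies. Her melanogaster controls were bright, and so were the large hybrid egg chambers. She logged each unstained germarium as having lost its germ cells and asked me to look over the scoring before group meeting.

Her negatives show only a lack of detectable melanogaster Vasa. The monoclonal does not recognize simulans Vasa, which can be the sole detectable form in hybrid germaria and chambers up to stage 3. Both of her bright controls contain melanogaster Vasa, so neither tests for this failure. Much of the loss may be real, but she could have missed almost every occupied germarium.

She should repeat the staining with a polyclonal that she has confirmed labels germaria of both parental species, adjusting the microscope on the potentially dim hybrid germaria. Since this expression pattern has not been checked widely, she should include the monoclonal in another channel. The share of polyclonal-positive germaria it leaves dark estimates its miss rate.

Remaining blanks need Traffic jam to identify somatic cells and alpha-spectrin to reveal any spectrosomes or fusomes. She can then present occupied germaria as a fraction of all those scored, naming the antibody and explaining how she picked the ovaries.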